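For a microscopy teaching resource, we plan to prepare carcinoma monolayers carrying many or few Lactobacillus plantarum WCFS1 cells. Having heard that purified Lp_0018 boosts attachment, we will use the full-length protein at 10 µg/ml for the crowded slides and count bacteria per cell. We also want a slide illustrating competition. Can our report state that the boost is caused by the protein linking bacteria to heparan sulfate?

The report can state bridging as the cause, while naming heparan sulfate only as the likely anchor on the host side. Full-length Lp_0018 binds both bacteria and carcinoma cells, increasing attachment about ten- to thirtyfold at this dose, so it cannot illustrate competition.

That slide requires the substrate-binding domain, which lacks the N-terminal region and does not bind bacteria. We will count it against full-length protein and albumin, all at 10 µg/ml, expecting partial inhibition or, on an unresponsive line, none. We will write, "Lp_0018 bridges bacteria to cells, most likely through heparan sulfate."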